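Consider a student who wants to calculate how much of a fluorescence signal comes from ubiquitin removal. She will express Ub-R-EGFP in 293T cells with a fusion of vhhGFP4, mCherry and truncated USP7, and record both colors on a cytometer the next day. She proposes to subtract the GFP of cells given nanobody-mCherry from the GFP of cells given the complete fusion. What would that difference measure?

At one mCherry level, let A be GFP with the active fusion and N be GFP with nanobody alone. Introduce D, the GFP with an otherwise identical, catalytically dead fusion. Then:

A − N = (A − D) + (D − N).

The first term is the gain from a working active site. The second is the gain from adding an enzyme that cannot cut. Her subtraction isolates catalysis only when D is close to N.

With this tight tether, D can instead approach A, so the second term dominates. Shielding of the reporter may be responsible, but the identity assumes no mechanism. An inhibitor that brought A all the way down to D would barely register.

Subtracting D corrects the comparison but leaves a tiny window. Widening it takes a changed construct: R35Q in vhhGFP4 restores catalytic dependence for about half the stabilizing activity. Another binder would need weakening only if its own controls failed.

She should measure all three quantities with R35Q at matched mCherry and report A − D.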